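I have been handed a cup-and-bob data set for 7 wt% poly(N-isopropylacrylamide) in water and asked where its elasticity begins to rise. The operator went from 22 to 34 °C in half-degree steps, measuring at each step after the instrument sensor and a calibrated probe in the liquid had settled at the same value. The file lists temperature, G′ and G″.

Each point comes from pairing a modulus with a sensor reading. During fast continuous heating, a sensor trailing the liquid could make the onset read low. Evidence for that is mixed, so anyone ramping should check several rates and use the slow plateau. Here, though, the temperature was steady and matched the liquid probe at every measurement, so there is no lag to correct. I will use the temperatures as logged, plot G′, and report where it leaves its baseline, to the nearest step, as the onset of rising elasticity.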